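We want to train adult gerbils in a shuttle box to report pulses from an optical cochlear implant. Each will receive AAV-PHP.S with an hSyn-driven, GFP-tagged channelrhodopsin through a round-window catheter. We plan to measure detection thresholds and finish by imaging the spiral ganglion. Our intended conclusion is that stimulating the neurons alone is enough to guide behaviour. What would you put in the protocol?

Add an inner hair cell count before you invest in training. AAV-PHP.S-hSyn labels these cells after adult injection in gerbils, as is known for at least one construct. Neither a shuttle response nor a green ganglion tells you that only neurons responded to light.

1. Treat about three pilot ears with your intended dose and catheter. Take a further ear from a gerbil that has never received vector, because virus can reach both sides of a treated animal.
2. Give the cochleae 1 hour in 3.7% formaldehyde, followed by 7 days in 0.12 M EDTA. Section at 220 µm on a vibratome, perpendicular to the modiolus. From each turn, retain one section showing inner hair cells with their neurons.
3. Label GFP (1:500), neuronal parvalbumin (1:200) and inner hair cell calretinin (1:500) for 72 hours at 4°C. Follow with 48 hours in secondaries and clear the tissue.
4. Acquire 30 µm stacks. Set the cutoff two standard deviations above mean non-neural background, and record both positive and total inner hair cells.

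Pay particular attention to the total. Catheter delivery in adults can destroy roughly 70% of inner hair cells, so finding no green ones may just mean that few survive. A negative is convincing only when the row is intact and the neurons are labelled. If hair cells are positive, describe expression as mixed.

For your claim, a practical control is to deafen with 3 µL of 100 mg/mL kanamycin through the round window one week before the vector. Adult optical brainstem responses do not need inner hair cells, so their removal leaves you a usable preparation for testing behaviour. Confirm the loss in the final histology.

Unless the pilot shows a complete, unlabelled row beside labelled neurons, train a deafened group and base the claim that neurons suffice on those animals.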